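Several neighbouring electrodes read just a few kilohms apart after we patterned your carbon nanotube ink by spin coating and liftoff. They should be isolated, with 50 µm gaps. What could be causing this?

The likeliest cause is nanotubes bridging the gaps. Spin coating can lay a continuous network over the resist, which can tear into flaps or settle back during liftoff. In order of likelihood, check for:

- Flaps or redeposited bundles. Lift off with the chip facing down, use two or three fresh solvent baths, and rinse with IPA without letting it dry between them. Try brief, gentle sonication on a spare first. If the ink is Nafion based and your resist is only a few micrometres thick, try 15 to 20 µm, since deep wells help each pad separate as the ink dries. This may not hold for features as fine as yours, so check on a spare.
- Ink beneath the resist. Cracked or lifting resist lets ink into the gaps. Use a dehydration bake and HMDS, and check that the ink solvent doesn't attack the resist.
- An existing leak. Residual metal or damaged oxide on silicon needs fixing before coating.

Measure an uncoated chip from the same batch first. If it reads open, compare shorted and good gaps by low-voltage SEM or AFM, since a conducting network can be optically invisible. Scattered bundles suggest redeposition, while a film creeping from the edges suggests seepage. Measure everything dry.

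To rescue these chips, protect the electrodes with resist and clear the gaps in oxygen plasma, starting around 100 W for one to two minutes and repeating until they read open. If shorts recur, coat the whole surface and use that etch for patterning instead.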